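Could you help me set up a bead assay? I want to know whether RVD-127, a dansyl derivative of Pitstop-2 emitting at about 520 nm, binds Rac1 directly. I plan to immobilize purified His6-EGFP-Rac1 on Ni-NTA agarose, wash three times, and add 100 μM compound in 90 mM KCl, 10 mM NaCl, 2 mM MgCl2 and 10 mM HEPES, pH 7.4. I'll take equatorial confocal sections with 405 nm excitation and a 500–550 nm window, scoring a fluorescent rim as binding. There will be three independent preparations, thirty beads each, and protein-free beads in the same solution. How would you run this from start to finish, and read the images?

I'll start by listing what can glow on the bead. EGFP emits near 510 nm, inside the 500–550 nm window, and although it prefers 488 nm, it is appreciably excited at 405 nm. Its extinction coefficient there is roughly several thousand per molar per centimetre, with efficient emission. Dansyl peaks near 335 nm and typically offers only hundreds to about a thousand at 405 nm. This derivative may differ, but with one compound bound per fusion protein, I'd expect EGFP to match or greatly exceed it.

Then I compare amounts. Loading 5 mg of a roughly 50 kDa fusion per millilitre of resin gives about 100 μM EGFP, more if it concentrates near the surface. That equals the free compound concentration, so the protein can outshine the bath unaided. Protein-free beads lack EGFP and would make this rim look convincingly specific.

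I also wonder about depletion. Ten microlitres of such resin holds 1 nmol of protein, against 10 nmol of compound in 100 µl, so it should be minor.

As planned, I'd expect a rim whether or not RVD-127 binds, so I'd switch to nonfluorescent His6-Rac1. I'd load it with a defined nucleotide, immobilize it, wash three times, and incubate with compound for about 20–30 minutes, checking that the signal has plateaued and the compound stays dissolved. Alongside, I'd run Rac1 beads with vehicle, and both empty beads and beads bearing an unrelated His-tagged protein with compound. I'd image without washout at fixed settings, measure rim intensity relative to the bath, and summarize the thirty beads per preparation. I'd read binding as a compound-dependent signal above those controls that rises toward saturation on titration and falls with unlabelled Pitstop-2. If the fusion must stay, I'd need spectral unmixing with compound-free fusion beads and His6-EGFP controls, and a small increase would remain weak evidence.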